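Two plasmids injected into the cytoplasm of medaka fish eggs yield equal amounts of protein. Injected into yolk, one far outperforms the other, possibly because its promoter is especially active in the surrounding layer. A ranking made under just one condition partly measures how well each candidate suits that condition.

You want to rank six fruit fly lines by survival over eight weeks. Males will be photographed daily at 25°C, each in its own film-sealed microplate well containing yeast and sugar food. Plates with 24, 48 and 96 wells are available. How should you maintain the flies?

Any routine will be shared by unlike lines, and could handicap some.

| Part | Eggs | Flies |
|---|---|---|
| Candidates | Plasmids | Lines |
| Shared condition | Injection site | Time in each plate |
| False conclusion | The better plasmid is ordinary | A housing-sensitive line ages fast |

**What the analogy cannot supply.** Sealed wells appear to become too wet, and condensed droplets probably cause accidental deaths. Some strains tolerate weekly changes, while others die early. Larger wells don't help and may harm older flies.

**What to do.** Use 96-well plates with about 170 µL of food per well, cooled and surface-dried before sealing. Move every line to fresh plates every 2–3 days, aspirating through a cross cut in the film. Lengthen that interval only if a full eight-week pilot, with vials alongside, shows that all six tolerate it.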